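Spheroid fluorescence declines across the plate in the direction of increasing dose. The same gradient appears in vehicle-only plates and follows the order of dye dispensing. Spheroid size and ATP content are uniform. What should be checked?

Check the time between dye addition and reading for each well first. A gradient that follows dispensing order in vehicle-only plates, with uniform size and ATP, points to staining, and the likeliest cause is that later wells have had less time to take up dye. Spheroids can take hours to equilibrate, so a lag matters when incubation is short and the plate is read faster than it was dispensed.

The next possibility is that later wells receive less dye. Hydrophobic dyes can adsorb to reservoirs and tubing or precipitate after dilution, and dispensed volume can drift. Read order is also worth checking if it matches dispensing order, because cooling, CO2 loss or dye efflux after washing can reduce signal during acquisition.

To separate these, stain one vehicle plate in reverse order and read it normally. If the gradient flips, dispensing is responsible. Read it again 60 to 90 minutes later: a timing gradient should shrink as uptake levels off, while a delivery gradient should persist. If it doesn't flip, reverse the read direction. You can also collect the first and last portions dispensed and compare their weight and dye absorbance or fluorescence, adding DNA if the dye needs it to fluoresce.

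For a timing problem, run a time course from 30 minutes to four hours and stain to the plateau, or match dispensing order and pace to acquisition. For dye loss, prepare the working solution just before use, keep it mixed and protected from light in low-binding plastic, and prime the lines thoroughly. Recalibrate if volume drifts, and consider adding a larger volume, such as an equal volume of 2× dye. For drift during reading, hold the plate at 37°C with CO2.

On future plates, randomize doses or run them perpendicular to dye dispensing, with vehicle wells spread throughout. Treat existing fluorescence potencies as unreliable, since the gradient mimics a dose response, and repeat the important ones once a vehicle-only plate reads flat.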